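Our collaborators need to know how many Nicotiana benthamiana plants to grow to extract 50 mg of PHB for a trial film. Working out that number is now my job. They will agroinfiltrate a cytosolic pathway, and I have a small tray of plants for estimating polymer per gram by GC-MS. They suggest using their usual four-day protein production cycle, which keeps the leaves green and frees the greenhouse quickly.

The plant count is 50 mg divided by recoverable PHB per plant, so everything rests on a measurable yield. Four days suits proteins, but this polymer keeps building after expression wanes, and an early non-detect would make the film seem impossible. My tray, including pathway-free plants, will get a second infiltration in the same places on day 5 and be collected on day 13. I will calculate only from values above controls and the quantification limit, and budget that same schedule for production. A faster cycle is unproven and needs its own pilot.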